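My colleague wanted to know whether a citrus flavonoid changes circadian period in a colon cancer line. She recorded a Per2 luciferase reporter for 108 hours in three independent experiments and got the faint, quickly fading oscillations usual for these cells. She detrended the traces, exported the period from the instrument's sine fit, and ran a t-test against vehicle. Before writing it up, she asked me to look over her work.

The analysis cannot yet support a direction. When a few faint cycles change shape, different parts of the wave drift differently. The same dishes can then appear significantly faster by one measure and significantly slower by another. Her t-test cannot detect a bias that the replicates share, and another sine-fitting program would repeat her shape assumptions.

She should take hours 24 to 96 and obtain five periods per dish: one from a damped cosine fit, and one each from the average spacing of maxima, minima, upward mean-crossings, and downward mean-crossings. Each needs its own treatment comparison, using 10,000 label shuffles within experiments and a Bonferroni correction. She should also confirm that her controls are rhythmic.

The figure should display all five differences without averaging them. If they point the same way, she can state that direction and their range. An isolated effect is tentative. If significant differences point both ways, she should report the effect as unresolved. Such reversals are only sparsely documented, and a second reporter would help test her conclusion.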